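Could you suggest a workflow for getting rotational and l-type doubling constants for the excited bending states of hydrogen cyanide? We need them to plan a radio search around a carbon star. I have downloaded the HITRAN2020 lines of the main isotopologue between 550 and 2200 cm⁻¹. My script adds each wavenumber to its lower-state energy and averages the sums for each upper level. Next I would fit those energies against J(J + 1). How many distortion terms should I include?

Leave the distortion terms until you have verified the upper J values. In this release, many lines of this isotopologue have the wrong P/Q/R letter despite intact positions, intensities and lower states. Your averages would mix levels about 3J cm⁻¹ apart, and even medians can fail. Confusing Q with P or R also swaps e/f parity, corrupting the doubling constants.

1. Trace the parent list through the reference codes. Set aside incomplete assignments and flag purely calculated positions.
2. Pair lines with the parent by exact lower-state assignment, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Ignore branch, upper J and upper parity. Vary the tolerances to confirm unique, stable pairs.
3. Where upper labels disagree, find which trusted level with J′ = J″ − 1, J″ or J″ + 1 reproduces E″ + ν. Check the raw records for parsing mistakes, then correct branch and parity, saving the originals.
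4. Regroup, averaging only empirical positions.

Fit once the large scatter within groups has gone, adding distortion terms while the residuals show smooth curvature.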